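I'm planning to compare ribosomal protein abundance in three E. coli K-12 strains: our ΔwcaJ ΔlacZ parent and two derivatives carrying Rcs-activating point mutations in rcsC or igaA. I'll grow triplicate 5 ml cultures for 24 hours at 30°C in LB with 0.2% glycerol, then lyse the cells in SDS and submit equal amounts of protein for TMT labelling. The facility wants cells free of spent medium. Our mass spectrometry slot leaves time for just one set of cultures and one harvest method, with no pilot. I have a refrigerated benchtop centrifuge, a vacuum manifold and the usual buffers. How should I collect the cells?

Two of these strains have an activated Rcs system and will spend a day at 30°C with extra carbon, conditions that would ordinarily favour heavy colanic acid production. Mucoid cells can form loose pellets that pour away with the supernatant, so I need to consider whether they will sediment.

Both derivatives, however, come from the ΔwcaJ parent. WcaJ puts the first sugar onto the lipid carrier, so Rcs can induce the rest of the pathway without producing the polymer. Because the block is at initiation, I also don't expect stalled intermediates to trap the carrier and make the cells fragile. Rcs can induce other surface material, but I see little reason to expect enough to prevent pelleting. The lacZ deletion has no bearing on this.

During the spin, then, cells should go to the bottom while medium components stay above. A filter would offer speed, but ribosomal protein abundance in a stationary culture should barely change over several cold minutes. Five millilitres of dense culture could also clog a membrane, and recovering the cells would add another opportunity for loss.

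Washing could release protein if it shocked the cells, but a roughly isotonic buffer should keep ribosomes inside. Two washes should remove nearly all the LB peptides. What remains of the buffer then enters the lysate, where abundant potassium could precipitate SDS and Tris could compete for TMT reagent if it survived cleanup. Well-drained PBS should cause neither problem. Modest differences in cell yield will be absorbed by submitting equal protein.

I would centrifuge all nine cultures together at about 5,000 × g for ten minutes at 4°C, wash twice in ice-cold PBS, drain thoroughly and freeze the pellets until SDS lysis. My one precaution would be to look for a compact pellet and clear supernatant before removing any liquid, extending the spin for all tubes if necessary. I am confident that ordinary centrifugation will work here without a pilot, because the likeliest cause of failure has been genetically removed.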